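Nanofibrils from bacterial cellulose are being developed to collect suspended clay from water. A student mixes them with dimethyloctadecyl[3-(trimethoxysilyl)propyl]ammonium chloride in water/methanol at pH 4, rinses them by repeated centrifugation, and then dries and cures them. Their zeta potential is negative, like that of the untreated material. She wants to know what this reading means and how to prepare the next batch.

1. Why is the charge still negative?

The silane probably condensed too slowly at pH 4 and was rinsed out before curing could fix it.

2. What should she change?

She should hydrolyze the silane for two hours at pH 8, then react it with the fibrils at that pH for 24 hours, unheated, before rinsing, drying and curing. Some aggregates will form.

3. How will she know it worked?

Ethanol-washed fibrils should be positive while untreated ones stay negative. This check matters because evidence across fibril types is lacking.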